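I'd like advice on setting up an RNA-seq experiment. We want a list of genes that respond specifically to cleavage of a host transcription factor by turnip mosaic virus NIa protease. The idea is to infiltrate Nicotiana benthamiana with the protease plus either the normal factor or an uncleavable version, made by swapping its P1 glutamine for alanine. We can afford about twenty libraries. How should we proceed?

Your whole contrast depends on one substitution stopping cleavage. Arabidopsis EML2 is still cut in leaves after that swap, and if your factor is too, cleavage-responsive genes could drop off your list.

Start with a pilot western under your RNA-seq conditions: normal and mutant factor, each tagged at both ends, with working or catalytically dead protease. If only working protease releases mutant fragments resembling the normal factor's in size, try adding a P2 alanine and rerun the pilot. If the normal factor is cut well and the mutant yields no fragments, make your libraries with that pair.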